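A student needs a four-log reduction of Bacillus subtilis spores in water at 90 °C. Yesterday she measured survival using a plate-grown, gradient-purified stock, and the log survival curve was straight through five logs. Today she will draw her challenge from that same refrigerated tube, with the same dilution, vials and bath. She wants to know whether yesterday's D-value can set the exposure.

**1. When would reusing a D-value give too short an exposure?**

It can do so when the value comes from purified spores but the challenge is lightly washed. Cruder spores, particularly plate-grown ones, survive wet heat longer even within one harvest.

**2. Does that concern apply to her?**

No. Both samples come from one purified tube, so she has already measured resistance at the purity she will use.

**3. How should she proceed?**

Her straight curve covers the target, so she uses 4 × D, adds the usual warm-up allowance and margin, and confirms by plating.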